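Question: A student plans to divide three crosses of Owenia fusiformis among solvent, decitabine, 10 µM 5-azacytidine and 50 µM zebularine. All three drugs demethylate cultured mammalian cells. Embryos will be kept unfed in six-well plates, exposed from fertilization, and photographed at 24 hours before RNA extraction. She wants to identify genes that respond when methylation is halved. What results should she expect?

Model answer: The design assumes that compounds which act alike in one organism will act alike, and as strongly, in another. However, action on the target and harm to the animal can change independently between species. A treatment may therefore look dramatic while doing little of what was intended.

Here the expectation comes from mammalian cultures, and it overstates the achievable loss. The individual outcomes cannot be deduced, but are known for Owenia. Decitabine blocks the first division. The 5-azacytidine kills embryos or prevents gastrulation, with no detectable demethylation. Zebularine lowers global methylation by about 4%, and most larvae are small and immature, though bilateral and with a gut. She should expect no halved sample, and ranking the drugs by her photographs would point her away from the most useful one.

Cytidine analogs transfer unreliably to invertebrate embryos, for unknown reasons. Even zebularine is highly toxic in the anemone Nematostella, where the non-nucleoside GSK-3484862 cuts methylation sixfold without visible defects. She should first pilot that compound at 5 µM, since its effect in annelids is untested, beside 10, 25, 50 and 100 µM zebularine. After measuring methylation directly in all three crosses, she should adopt the lowest dose that reproducibly reduces it while preserving gastrulation and patterning, and include enough crosses in the main experiment to detect what may be a slight loss.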